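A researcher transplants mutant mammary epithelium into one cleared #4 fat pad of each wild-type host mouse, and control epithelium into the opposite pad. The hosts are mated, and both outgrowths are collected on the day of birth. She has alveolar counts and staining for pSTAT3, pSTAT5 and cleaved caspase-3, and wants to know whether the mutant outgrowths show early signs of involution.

**When would examining only #4 be misleading?**

It can mislead when explaining poor pup growth, because all glands feed the litter and thoracic #3 can involute while #4 markers remain normal.

**Does she need #3 here?**

She does not. Her question concerns the grafts, and the only mutant epithelium lies in #4.

**How should she proceed?**

She should make the usual paired comparison of mutant and control outgrowths, with each host as one replicate. Fewer alveoli with higher pSTAT3, more cleaved caspase-3 and lower pSTAT5 would support early involution of the graft.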